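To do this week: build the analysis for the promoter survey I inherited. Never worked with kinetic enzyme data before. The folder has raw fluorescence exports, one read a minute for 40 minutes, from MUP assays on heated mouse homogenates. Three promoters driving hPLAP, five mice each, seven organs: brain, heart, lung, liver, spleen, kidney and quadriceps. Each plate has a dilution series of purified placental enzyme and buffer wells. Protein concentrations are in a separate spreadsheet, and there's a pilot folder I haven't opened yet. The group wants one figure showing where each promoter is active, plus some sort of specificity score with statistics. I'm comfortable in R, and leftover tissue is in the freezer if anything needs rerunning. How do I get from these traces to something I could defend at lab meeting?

I'll reduce each trace to an initial slope, convert that to enzyme per mg protein, and compare promoters with the mouse as the replicate. First I'll open the pilot folder, looking for plate maps, dilutions, heating conditions and untreated controls.

- I'll plot every trace, then fit lines over an early linear window, starting with minutes 3 to 15. Fast wells need a shorter window, or dilution and a rerun. A high, flat trace may mean detector saturation.
- Next I'll subtract the buffer slope and convert using the linear range of each plate's standards, then correct for dilution, divide by protein and average technical replicates. I also need to check that promoter isn't confounded with plate or vector dose.
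- Buffer won't reveal mouse phosphatase that survived heating, so each organ needs a detection threshold from untreated tissue, roughly the mean plus three SDs. If those controls are missing, they're my first rerun, along with a spike into each organ to check recovery.
- Kidney can retain high endogenous activity despite heat and homoarginine, making a specific promoter look leaky. I'll flag it in the figure and leave it out of the scores and model unless it exceeds untreated kidney and staining or reporter mRNA agrees. Without those checks, I'll report it as unresolved.
- The figure will have three promoter panels, organs along x and a shared log activity axis, showing every mouse, geometric means and open symbols for nondetects.
- My specificity score will be each mouse's intended target activity divided by its sum across the included organs, after subtracting each organ's untreated mean and setting negatives to zero. Without intended targets, I'll use tau, which runs from 0 for uniform to 1 for a single organ. Absolute activity goes alongside, since scores near background mean little.
- For statistics, I'll fit log(activity) ~ promoter * organ + (1 | mouse) with lmerTest, followed by adjusted emmeans contrasts. The interaction tests whether organ patterns differ. Scores get a permutation test between promoters.

For a few nondetects, I'll substitute half the detection limit and check that other choices give the same conclusion. Mostly negative organs get reported as counts detected and left out of the model. At lab meeting, I should say that activity reflects delivery as well as promoter strength, and that vector copy qPCR on the leftover tissue would help separate them.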